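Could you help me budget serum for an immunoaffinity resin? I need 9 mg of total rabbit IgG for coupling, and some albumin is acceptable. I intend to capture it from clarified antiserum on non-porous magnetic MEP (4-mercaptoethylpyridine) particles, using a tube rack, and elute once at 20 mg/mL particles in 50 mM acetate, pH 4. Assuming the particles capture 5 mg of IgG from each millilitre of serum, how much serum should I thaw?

The usual calculation divides the target by the amount captured, giving 1.8 mL, but it assumes that everything bound comes off. Your planned elution can be expected to release under a fifth, leaving you with less than 2 mg. Budget with this formula instead:

Serum volume = IgG needed ÷ (IgG captured per mL × fraction released).

The eluent largely sets that fraction. At your particle concentration, 0.5 M acetate at pH 4 releases roughly three-quarters in one round and 90% in two, at about 75% purity. Make it from approximately 0.08 M sodium acetate and 0.42 M acetic acid, then adjust the pH.

Release is not the same in every lab, so get your own fraction from a small pilot. Shake matched aliquots for ten minutes in 50 mM and 0.5 M acetate at 20 mg/mL, repeat the elution, and record IgG by immunoassay, purity and eluate pH. Keep the weak buffer if it proves adequate.

Otherwise, plan on two 0.5 M elutions. At 90% release, you need 9 ÷ (5 × 0.9), so thaw 2 mL plus an allowance for the pilot and buffer exchange.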